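Motor proteins spaced every 80 Å along a microtubule produce a diffraction line that microscopists use to judge coverage. Motors that hold on but sway weaken the line, because it depends on orderliness as well as attachment. A crowded filament can thus appear poorly covered.

Microbiologists meet something similar when they identify a phage's hosts by clear spots in a bacterial lawn. A phage may reproduce without spreading far enough to make one, and a true host is struck off. In each case, being detected takes more than being active.

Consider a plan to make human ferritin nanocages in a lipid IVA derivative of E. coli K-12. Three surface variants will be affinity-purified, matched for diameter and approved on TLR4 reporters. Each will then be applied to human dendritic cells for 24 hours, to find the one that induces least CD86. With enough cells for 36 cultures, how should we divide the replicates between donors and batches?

Approval here depends on a narrower response than the experiment measures. Engaging TLR4 corresponds to sitting still or spreading through agar, and a stimulant that can't do it goes uncounted. With one batch per variant, every donor could agree on a ranking that merely reflects purity. This is a suspicion for nanocages, but soluble protein from lipid IVA strains can carry such stimulants, probably lipoproteins.

Cleanup therefore precedes replication. Polymyxin B resin can strongly reduce this activity even in TLR4-negative material. Pilot 200 µl per milligram for 8 hours at room temperature, checking recovery and assembly. Compare treated and untreated cages at matched doses on THP-1 reporters supplemented with TLR4, MD2 and CD14, since unsupplemented cells may respond feebly despite detecting synthetic lipopeptides. Then test three independent batches of each variant, plus three buffer controls, on each of three donors, admitting only batches that match buffer on the reporters at the working dose.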